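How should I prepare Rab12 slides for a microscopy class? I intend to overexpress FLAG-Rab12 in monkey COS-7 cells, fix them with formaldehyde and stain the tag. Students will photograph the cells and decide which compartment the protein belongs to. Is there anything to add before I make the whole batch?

Formaldehyde holds soluble protein in place along with membrane-bound protein. In HeLa cells, overexpressed HA-Rab12 looks diffuse unless the cytosol is washed out first, which yields Golgi staining. Unmasking of an existing pool is more likely than new Golgi binding or loss from other membranes during washing. Findings vary by lab, so test your COS-7 cells. Give one unfixed coverslip 40 µg/mL digitonin for 5 minutes on ice, wash, fix and co-stain a Golgi marker. Compare it with a directly fixed coverslip before committing the batch.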